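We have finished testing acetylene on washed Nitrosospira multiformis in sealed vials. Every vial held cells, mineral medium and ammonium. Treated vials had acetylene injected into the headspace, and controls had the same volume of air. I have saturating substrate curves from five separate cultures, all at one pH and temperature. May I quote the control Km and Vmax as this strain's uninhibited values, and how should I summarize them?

Control curves carry any effect of the inhibitor's vehicle. With 0.1% DMSO, apparent Km and Vmax can both fall by about 10% to a third despite normal growth, seemingly more in your organism than in Nitrosomonas europaea. Findings vary, so anyone using DMSO should compare against solvent-free curves.

Your controls received only air, so go ahead. Fit v = Vmax × S/(Km + S) per culture, and report each parameter's mean and 95% confidence interval. State pH, temperature and whether S is free ammonia or total ammonium.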